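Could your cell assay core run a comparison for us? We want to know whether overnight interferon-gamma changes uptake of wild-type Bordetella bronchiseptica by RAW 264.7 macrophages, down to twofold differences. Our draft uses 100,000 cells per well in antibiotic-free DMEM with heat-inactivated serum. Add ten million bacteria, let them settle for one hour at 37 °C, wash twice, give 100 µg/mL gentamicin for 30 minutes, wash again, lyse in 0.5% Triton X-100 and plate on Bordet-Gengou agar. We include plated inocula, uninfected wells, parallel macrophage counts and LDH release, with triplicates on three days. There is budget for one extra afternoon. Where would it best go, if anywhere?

Ten million bacteria on 100,000 macrophages gives a multiplicity of 100. At that dose, wild-type B. bronchiseptica can damage macrophages through type III secretion, admitting gentamicin or detaching infected cells. That is a real risk, but LDH release and parallel counts are already there to reveal it, along with any effect of interferon-gamma on cell number. Plated inocula cover dosing variation, heat inactivation removes complement killing, and triplicates on three days give a reasonable prospect of resolving a twofold change.

What remains unmeasured is whether the colonies come from inside cells. Gentamicin protection assumes nearly complete extracellular killing, yet B. bronchiseptica can be killed relatively slowly by aminoglycosides, and thirty minutes is a short exposure. The organism also adheres well, so washing cannot be relied upon to remove it. For illustration, if one percent of the inoculum remained after washing and one percent of that survived, each well would contain 1,000 extracellular survivors. True uptake of 1,000 versus 2,000 bacteria would then appear as only a 1.5-fold difference. Uninfected wells cannot detect this background, and replication would simply reproduce it.

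Lengthening the treatment blindly has a cost, since it allows more cytotoxicity and more intracellular killing by activated macrophages, moving the readout away from uptake. The useful quantity is therefore the shortest exposure that clears this strain.

Spend the afternoon on a gentamicin kill test without macrophages. Incubate the full inoculum for an hour in the assay medium, then compare 100 and 300 µg/mL at 30, 60 and 90 minutes against untreated bacteria, washing away the drug before plating. Colonies can be read two to three days later. If the drafted condition leaves no more than about a hundred survivors from the full inoculum, keep it, since the assay washes will lower that further. Otherwise, adopt the shortest exposure that reaches this level, preferring the lower concentration in a tie. If none does, replace gentamicin with polymyxin B, held to the same criterion, before running the comparison.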